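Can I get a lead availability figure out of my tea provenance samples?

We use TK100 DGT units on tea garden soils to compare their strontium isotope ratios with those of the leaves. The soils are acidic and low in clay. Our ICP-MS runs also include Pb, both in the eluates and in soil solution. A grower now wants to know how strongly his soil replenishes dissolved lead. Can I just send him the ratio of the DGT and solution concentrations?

You can send it only as an upper bound. To answer him properly, put Chelex units on the same soil under the same conditions, and calculate R = cDGT/csolution from those. A value of about 0.2 would mean that replenishment is limited.

The trouble is that TK100 takes up cations by releasing protons. This probably acidifies the soil against the window and frees Pb that would have stayed sorbed. A roughly threefold overestimate is plausible, and in poorly buffered soil, as yours may well be, it could approach tenfold. That spread rules out a standard correction. A ratio above 1 indicates mobilization if the measurements are sound, but a smaller one is no reassurance. The mechanism hasn't been directly confirmed in soil, so compare pH at the window with bulk pH if you want to test it.

It is tempting to argue that tea roots acidify soil too, but TK100 has not been validated as a root mimic.

Do keep it for your provenance work, since Chelex retains Sr poorly.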